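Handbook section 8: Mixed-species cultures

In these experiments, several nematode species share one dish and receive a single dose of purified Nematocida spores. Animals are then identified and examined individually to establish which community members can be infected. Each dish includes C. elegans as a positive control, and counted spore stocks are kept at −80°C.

1. Inoculate with never-frozen spores on the day of purification, because freezer storage can abolish infection of barely susceptible members.
2. Do not let infected C. elegans validate a negative, because weakened spores may still infect permissive hosts.
3. Accept positives from frozen stock, but repeat negatives with fresh spores before recording "no infection detected", or you may understate host range.
4. Before relying on stored stock, compare one preparation fresh and stored, at equal doses on your least susceptible known host, because evidence for this loss is sparse.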